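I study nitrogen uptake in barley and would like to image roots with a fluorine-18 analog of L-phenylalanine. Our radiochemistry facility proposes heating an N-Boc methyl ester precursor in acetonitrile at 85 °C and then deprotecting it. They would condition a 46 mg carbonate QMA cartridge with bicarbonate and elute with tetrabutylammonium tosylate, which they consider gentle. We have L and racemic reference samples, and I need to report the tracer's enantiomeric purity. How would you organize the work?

Have the precursor made as an N-trityl tert-butyl ester before booking any labeling. Those bulky groups probably shield the alpha proton, and they can preserve configuration even with hydroxide. Expect a modest loss with a Boc tert-butyl ester. With the proposed methyl ester, your roots could receive almost as much D as L.

The gentle eluent will scarcely improve that, since tosylate pushes basic anions off the cartridge. Pretreating with bicarbonate raises the eluate's basicity further.

Ask the facility to rinse with just 2 mL of water. After trapping, they should wash with 0.5 mL of anhydrous methanol and release the fluoride with 4 mg of the tosylate salt in 0.5 mL of methanol. They should dry it under argon and reduced pressure at 60 °C for 5 minutes, then try labeling in 0.5 mL of anhydrous acetonitrile at 85 °C for 5 minutes.

This advice comes from limited experience with tyrosine derivatives, so verify it for phenylalanine. Resolve your racemate by chiral HPLC, then compare precursor and tracer using enantiomeric excess = 100 × (S − R)/(S + R).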